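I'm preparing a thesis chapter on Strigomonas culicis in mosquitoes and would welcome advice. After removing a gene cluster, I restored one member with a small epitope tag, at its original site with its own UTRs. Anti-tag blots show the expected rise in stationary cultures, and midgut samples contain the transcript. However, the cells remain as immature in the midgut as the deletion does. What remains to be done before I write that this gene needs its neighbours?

Your protein data all come from cultures, while your phenotype comes from mosquitoes. Transcript cannot bridge that gap, because even native-site constructs can make RNA without detectable protein in insects. The precedent is slim and comes from Leishmania, so check directly. Restore the intact cluster with the same tag, confirm rescue, and immunostain both lines from midguts against deletion background. Compare cells of matching morphological stage. Write your conclusion only if protein level and location agree. Otherwise, sufficiency stays open, and if cells arrest before expression normally starts, missing protein could be either the reason or the result.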